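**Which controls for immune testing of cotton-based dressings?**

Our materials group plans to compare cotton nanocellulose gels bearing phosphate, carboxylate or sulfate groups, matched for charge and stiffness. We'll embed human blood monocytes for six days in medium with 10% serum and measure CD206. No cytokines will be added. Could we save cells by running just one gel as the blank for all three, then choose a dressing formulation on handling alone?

No, because your blank could itself induce CD206. Phosphorylated birch nanocellulose makes most human monocytes positive in serum-free, heparin-containing medium, on a par with M-CSF plus IL-4 on plastic. Carboxylate and sulfate apparently do less even at similar charge and stiffness, with surface chemistry the likely reason. You can't assume that this carries over to cotton preparations or serum, so measure each gel.

Split about three donors across your gels, unmodified gel, untreated plastic and cytokine-treated plastic. For the last, use 50 ng/mL M-CSF throughout and add 20 ng/mL IL-4 on day three. If cells allow, repeat the phosphate gel and both plastic controls in serum-free MammoCult with 4 µg/mL heparin to see whether the medium matters.

On day six, digest the gels with 5 mg/mL cellulase for an hour at 37 °C, then compare live yield and CD206 within donors. A positive result means M2-like cells and does not demonstrate healing.

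If you want CD206 induction, advance the phosphate formulation provided that yield is adequate and it clearly beats untreated plastic while approaching the cytokine wells.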